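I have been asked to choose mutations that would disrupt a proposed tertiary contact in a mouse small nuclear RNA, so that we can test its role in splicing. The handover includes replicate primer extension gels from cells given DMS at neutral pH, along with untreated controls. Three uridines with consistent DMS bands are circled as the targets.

The circled bases are uridines in RNA made by cells, so they could be pseudouridines. Mutating them might remove a modification, and I would wrongly blame a lost contact. The connection with DMS reactivity has not held in every lab, so I need my own test.

I will keep the bands plotted and postpone the constructs. First I will treat unprobed, denatured RNA with CMCT, reverse ordinary G and U adducts at pH 10.4 (four hours, 37 °C), and look for stops absent without CMCT. Positive sites are probably modified, so their DMS bands alone cannot justify the contact.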